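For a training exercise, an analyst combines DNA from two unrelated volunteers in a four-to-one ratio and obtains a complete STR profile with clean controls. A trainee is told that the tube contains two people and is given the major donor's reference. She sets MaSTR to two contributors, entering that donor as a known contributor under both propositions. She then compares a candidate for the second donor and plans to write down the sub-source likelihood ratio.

Question 1. When can MaSTR's sub-source figure mislead?

Answer. This figure, the Simple LR, does not track contributor position between loci. With several unknown positions it can be inflated, and with a surplus contributor it can support including people who are absent. The Overall LR is then needed, because it multiplies across loci within each unknown position before averaging over those positions.

Question 2. Can that happen in this exercise?

Answer. It cannot, because the known donor occupies one of the two positions under both propositions. The candidate has only one place to go at every locus, and averaging a single whole-profile product leaves it unchanged. The tube was also prepared from exactly two people, so the model has no surplus component.

Question 3. What should the trainee do?

Answer. She should complete the normal run checks and record the value as planned. Her write-up should say that it compares the known donor plus the candidate with the known donor plus an unrelated, unknown person.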